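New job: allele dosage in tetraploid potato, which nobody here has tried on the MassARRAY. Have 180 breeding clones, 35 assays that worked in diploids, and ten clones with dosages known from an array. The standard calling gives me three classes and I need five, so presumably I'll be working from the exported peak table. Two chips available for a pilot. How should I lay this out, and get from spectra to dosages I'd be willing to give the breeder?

Assuming 384 spots and two plexes, I'd run the ten references, 80 other clones, four diploid heterozygotes and two blanks in duplicate PCRs on chip one. Use chip two for the remaining 90, five references and a blank, also duplicated.

Discard weak spectra. Baseline noise can make homozygotes resemble simplex or triplex clones, so try subtracting each peak's exported area uncertainty, setting negatives to zero, and check that real minor peaks survive in your references. Calculate A/(A + kB) from the areas, where k is that assay's A/B ratio in diploid heterozygotes or known duplex clones. Fit five clusters per assay with fitPoly in R, starting at 0, 0.25, 0.5, 0.75 and 1, with some classes empty. Let the centres move, since k can't correct homozygotes sitting away from 0 and 1.

Report dosages where duplicates agree, probability exceeds about 0.95 and the assay matches the array. Otherwise give a range or no call. Smeared clusters often mean variants under a primer, which are common in potato, so redesign those assays or use amplicon sequencing.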